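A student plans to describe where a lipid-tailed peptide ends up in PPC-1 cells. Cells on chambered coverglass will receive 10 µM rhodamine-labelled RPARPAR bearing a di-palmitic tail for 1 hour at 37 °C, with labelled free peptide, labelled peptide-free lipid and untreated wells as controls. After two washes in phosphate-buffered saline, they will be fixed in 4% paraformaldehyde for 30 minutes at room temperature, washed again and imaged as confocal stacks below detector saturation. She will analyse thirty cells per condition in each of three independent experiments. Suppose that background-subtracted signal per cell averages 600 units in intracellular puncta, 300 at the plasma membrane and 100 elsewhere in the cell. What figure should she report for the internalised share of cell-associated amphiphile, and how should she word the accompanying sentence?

The three compartments total 1,000 units, of which 700 lie inside the cell, so the internalised share is 70%, with 60% in puncta.

That figure could mislead if rhodamine were deciding where the molecule goes, since some rhodamines accumulate in mitochondria or other organelles. For that to happen here, the dye would have to override two palmitoyl chains, which anchor the molecule firmly in membranes and make it travel with them. One attached dye is unlikely to do so, and surface labelling with internal puncta is just what an endocytosed lipid anchor should give. The labelled peptide and labelled lipid also carry the dye, so differences from those controls reflect the tail or the peptide.

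The 70% stands. She should give it with the standard deviation of the three experiment means and write: "After 1 hour at 37 °C, approximately 70% of cell-associated fluorescence from the rhodamine-labelled amphiphile was intracellular (60% in puncta and 10% elsewhere), and 30% was at the plasma membrane (three independent experiments, thirty cells each)."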